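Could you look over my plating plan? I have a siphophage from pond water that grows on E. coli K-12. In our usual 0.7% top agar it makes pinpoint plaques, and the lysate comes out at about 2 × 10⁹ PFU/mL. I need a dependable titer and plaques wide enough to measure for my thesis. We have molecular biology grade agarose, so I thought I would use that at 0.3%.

Lower the percentage, but stay with ordinary bacteriological agar. At the same low concentration, agarose can give plaques half as wide or smaller, and fewer of them, probably because its stronger gel hinders the phage. Treat your present titer as provisional too, since a 0.7% overlay can read severalfold low.

Start with 3 g of agar per liter of broth over a 1.5% agar base. This advice rests on a single phage and host, so check it on yours.

1. Plate one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, on three independent occasions. Keep host density, overlay volume and incubation constant.
2. Let the plates set level for 30 minutes at about 20 °C, or longer for 0.2%.
3. After incubation, photograph them beside a ruler and measure isolated plaques. Calculate titer as plaques / (mL plated × dilution).
4. Find where softening stops raising the log titer. Within that plateau, take the softest overlay that sets reliably and keeps plaques apart.

Use that recipe throughout your thesis so that the measurements stay comparable.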